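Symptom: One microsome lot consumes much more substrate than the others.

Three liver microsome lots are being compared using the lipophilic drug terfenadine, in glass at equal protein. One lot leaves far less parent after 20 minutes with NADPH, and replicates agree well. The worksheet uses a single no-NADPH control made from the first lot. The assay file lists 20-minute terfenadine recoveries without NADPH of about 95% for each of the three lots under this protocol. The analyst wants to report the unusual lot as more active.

Likely cause: The lot really does metabolize more of the drug. Enzyme content commonly varies between liver lots.

What to rule out: A shared control is unsafe when preparations differ in how much hydrophobic drug they lose without metabolism. Such differences can reach tens of percentage points despite glass tubes and matched protein. Where recovery is unknown, borrowing a control could supply the whole apparent turnover, so even an interim estimate is unjustified. Here the assay file already shows equal recovery for these lots, with this drug and protocol. That satisfies the condition for sharing a control.

Action: Keep the worksheet as it is. Calculate each lot's percent depletion as 100 × (parent in the shared control − parent with NADPH) / starting parent. Report the values with their replicate scatter, and state that the unusual lot shows greater turnover over 20 minutes. Quote a ratio of rates only if sampling falls within the linear interval.

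When to recheck: Measure recovery again when introducing another lot, substrate, vessel or extraction procedure.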